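How far can a familiar benchmark be trusted? In sequencing a poultry virus, a strain adapted to culture yields plenty of viral reads, possibly because it is more abundant. Field isolates prepared identically yield mostly host material, so a run sized on the adapted strain falls short.

In cholesterol assays, one transporter handles a substantial share of export from cells into human serum. Its share with mouse serum is far smaller, perhaps because its preferred receiving particle is scarcer. Each forecast fails by treating one class's typical value as universal.

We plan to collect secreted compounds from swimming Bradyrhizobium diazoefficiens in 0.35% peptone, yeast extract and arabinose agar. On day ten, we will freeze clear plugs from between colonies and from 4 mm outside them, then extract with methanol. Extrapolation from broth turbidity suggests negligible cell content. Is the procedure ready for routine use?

Its purity claim comes from a benchmark for another material, and so will reflect that material more than ours. Broth takes the place of the adapted strain and human serum. Those examples overestimate, whereas this one underestimates, probably because haze masks cells and swimmers outrun the front. Compounds released from cells during extraction could be reported as secreted.

The procedure needs revising. Clear agar holds about 10⁷ CFU/ml at 4 mm, roughly a hundred times the extrapolated value, and about 10⁸ between colonies.

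1. Use a separate uninoculated plate for blanks.
2. Before freezing, disperse 100 µl from each site in 900 µl of diluent, vortexing before and after ten minutes of shaking.
3. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, and count after five days.
4. Separate and filter the agar's liquid before freezing or adding methanol. Otherwise, label the extract as containing both cells and secretions.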